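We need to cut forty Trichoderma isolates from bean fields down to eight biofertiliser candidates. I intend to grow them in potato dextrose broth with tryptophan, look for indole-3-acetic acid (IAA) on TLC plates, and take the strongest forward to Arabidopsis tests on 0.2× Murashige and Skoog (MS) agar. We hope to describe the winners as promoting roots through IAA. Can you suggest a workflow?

Add liquid 0.2× MS beside the broth, running both with and without 10 mM tryptophan. Some Trichoderma strains are broth-positive yet give no detectable IAA in MS even with tryptophan, while still stimulating lateral roots on MS agar. Your screen could credit the wrong mechanism.

Score spot position, colour, tryptophan dependence and activity on auxin reporter seedlings, accepting negatives only after recovering IAA spiked into MS. Even active MS extracts do not guarantee root changes. Choose your eight by root response, and measure IAA in their co-cultures by mass spectrometry before writing that description.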